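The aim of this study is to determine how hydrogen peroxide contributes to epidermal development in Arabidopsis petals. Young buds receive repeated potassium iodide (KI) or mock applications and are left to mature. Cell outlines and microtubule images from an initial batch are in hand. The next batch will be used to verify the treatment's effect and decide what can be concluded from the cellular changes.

**Primary outcomes.** We will measure both H2O2 and superoxide signals. Sustained KI treatment is expected to lower the first and increase the second in mature petals. Verifying peroxide depletion alone would therefore conceal a competing explanation for any phenotype.

**Groups.** From stage 7, buds will receive five daily applications of mock solution, 1 mM KI or the superoxide scavenger n-propyl gallate at 5 mM. Sibling petals will be allocated to separate stains at stage 14, when both signals normally peak.

**Staining.** Both incubations will last 30 minutes in 50 mM phosphate buffer, pH 7.4. Superoxide will be assessed with 40 µM dihydroethidium (DHE; excitation 514 nm, emission 520–600 nm). H2O2 will be assessed with 10 µM CM-H2DCFDA, followed by three buffer washes (excitation 488 nm, emission 500–570 nm).

**Acquisition.** KI petals will determine the DHE gain, because they may saturate at settings chosen on mock. Mock petals will determine the CM-H2DCFDA gain. Settings will be frozen once the remaining groups have been checked. We will sample the middle of the adaxial blade, since flat basal cells lack the developmental rise.

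**Calculation.** For each dye, the ratio will be (treated − background)/(mock − background). We predict that KI will give a DHE ratio above one and a CM-H2DCFDA ratio below one. Propyl gallate should bring DHE below one.

**Interpretation.** Evidence for the rise rests on images, and other laboratories' findings are inconsistent, so our measurements will establish its direction and size here. Both dyes will be treated as relative indicators. If DHE increases, we will report both changes and attribute the phenotypes to neither species alone.

**Exploratory follow-up.** We will titrate propyl gallate into KI until DHE matches mock, then ask whether the phenotypes persist. This approach is untested, and we will avoid going below mock because removing superoxide also widens cell tips.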